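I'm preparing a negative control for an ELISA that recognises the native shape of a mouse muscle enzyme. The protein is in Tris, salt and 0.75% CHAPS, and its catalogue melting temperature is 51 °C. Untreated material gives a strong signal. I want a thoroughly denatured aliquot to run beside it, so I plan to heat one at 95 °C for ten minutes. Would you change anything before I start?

Keep your plan. Heat the aliquot, cool it and confirm that the signal disappears, since some proteins refold.

CHAPS complicates temperature selection when a protein must remain folded. At your concentration, it seemingly lowers the scaffolded SARS-CoV-2 receptor-binding domain's midpoint from about 49 to 37 °C, forcing incubation down to around 25 °C. You want denaturation, so no protective margin is needed.

Findings across proteins disagree even on the shift's direction. Should you later want to age this enzyme intact, measure its melting curve in this buffer first.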